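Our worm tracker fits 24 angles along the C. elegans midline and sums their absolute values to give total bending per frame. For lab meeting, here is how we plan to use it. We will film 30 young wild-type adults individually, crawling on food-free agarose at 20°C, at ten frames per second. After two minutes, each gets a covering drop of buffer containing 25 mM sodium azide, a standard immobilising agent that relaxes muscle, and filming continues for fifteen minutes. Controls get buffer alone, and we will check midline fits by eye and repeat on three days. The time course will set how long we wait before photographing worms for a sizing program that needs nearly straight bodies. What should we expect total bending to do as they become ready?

A crawling worm holds its bends by contracting muscle on alternate sides against a pressurised body and an elastic cuticle. Azide blocks cytochrome c oxidase, and as the energy supply fails and the muscles relax, that elasticity should return the body towards a straight rod. Since we sum absolute angles, opposite bends cannot cancel, and straightening must lower the total.

Stopping and straightening are different things, though, so could a worm be left frozen in its last wave? On bare agarose, the surface tension of a thin water film presses the animal into a groove that can hold a curve. Our worms are under a covering drop, which removes that pinning. Viscous drag can slow their relaxation but cannot hold a stationary bend, so this is unlikely to matter.

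The drop will also make the worms swim, and swimming uses a longer, shallower body wave than crawling. Total bending could therefore change immediately for reasons unrelated to azide. The buffer controls undergo the same switch, however, and should keep oscillating while treated worms become still. Swimming at about two cycles per second gives us roughly five frames per cycle, enough to distinguish those states and ample for a decline over minutes.

Tracking noise matters most near the end, because every small angular error adds a positive amount to the sum. If each of the 24 angles were off by a degree, a perfectly straight worm would score 24 degrees. That creates a floor, but one far below the several hundred degrees in a crawling wave, and checking fits by eye will catch gross errors.

We can be fairly sure that total bending will fall, after a brief spell of swimming, and settle within minutes at a low, steady value above zero, with frame-to-frame swings dying away. The time at which nearly all worms have reached that plateau across the three days gives us the wait before photographing. The filming can proceed as described.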